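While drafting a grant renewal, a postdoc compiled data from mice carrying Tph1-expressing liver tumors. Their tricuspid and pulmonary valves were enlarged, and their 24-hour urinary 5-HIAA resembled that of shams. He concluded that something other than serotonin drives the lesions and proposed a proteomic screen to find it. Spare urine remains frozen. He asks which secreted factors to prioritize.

Measure serotonin itself in the spare urine before designing any screen. Calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compare it with shams, and plot it against right valve volumes. The proposal treats flat 5-HIAA as excluding serotonin excess, yet in these mice it can stay flat while urinary serotonin rises severalfold, perhaps because mice also clear serotonin by glucuronidation. Not every laboratory finds this, so check both markers in the same samples. If serotonin is raised and follows valve size, it remains the leading suspect and the screen loses its premise.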